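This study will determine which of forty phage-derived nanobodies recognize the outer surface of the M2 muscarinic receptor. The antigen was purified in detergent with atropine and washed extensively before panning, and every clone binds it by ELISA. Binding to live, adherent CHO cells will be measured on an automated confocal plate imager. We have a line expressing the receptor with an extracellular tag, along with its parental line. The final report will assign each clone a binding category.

The unit of analysis will be the pairing of a clone with a ligand. Imaging only untreated cells could miss extracellular binders, because a nanobody selected on apparently empty receptor may need an occupied pocket to bind in a membrane. The required drug is often the one used in purification, and this holds whichever instrument reads the signal.

Each clone will be imaged with vehicle, atropine, an agonist, and two further antagonists of different size and substitution. Any ligand used during expression will also be included. If plates are limiting, vehicle and atropine take priority. No analog will replace atropine, because a small chemical change can eliminate recognition.

Cells will first receive ligand for 30 minutes at 4°C, starting at 10 µM. An equal volume of 500 nM nanobody will then be added for one hour, giving 250 nM. We will calculate occupancy as L/(L + Kd), using the final ligand concentration and its dissociation constant, and aim for about 99%. A final 5 µM suffices for Kd values up to about 50 nM, and weaker ligands will be raised accordingly. Washes, secondary reagent, and imaging buffer will all contain saturating ligand.

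We will measure membrane fluorescence in intact cells positive for the surface tag and divide it by the signal from parental cells given the same clone and ligand. A ratio of five in any condition will be a provisional hit, with the cutoff checked against our imaging controls.

Hits will be reported as ligand-independent if they bind throughout, ligand-blocked if ligand suppresses binding, or ligand-dependent if they require it. Clones negative everywhere will remain unassigned pending imaging of permeabilized cells. We assume no recovery rate, since the evidence across receptors is thin and many clones may truly be intracellular.

Dependent hits will be titrated with and without their partner ligand and advanced as candidate allosteric modulators. Follow-up will compare antagonist titrations against fixed agonist with and without nanobody. It will also measure radioligand dissociation, since signaling alone can miss slowed drug release.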